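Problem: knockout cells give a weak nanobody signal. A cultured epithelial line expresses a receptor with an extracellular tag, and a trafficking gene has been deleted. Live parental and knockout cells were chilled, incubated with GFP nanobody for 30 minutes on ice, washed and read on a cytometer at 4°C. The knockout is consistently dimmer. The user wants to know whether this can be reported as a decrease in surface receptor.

Likely cause: the knockout has less receptor on its surface.

Dimming is ambiguous when nanobody is continuously available to warm cells, as in an animal that secretes it. Label then travels inward with the receptor and may supply most of the fluorescence, so a cell can darken simply because uptake has slowed. These cells met the nanobody only on ice and stayed cold. Endocytosis was effectively halted, so no labeled internal pool could build up.

Action: use the standard analysis.

1. Gate on live single cells, since damaged cells admit nanobody.
2. Subtract the median fluorescence of identically stained cells lacking the tag.
3. Confirm by titration that the nanobody is saturating, and keep detector settings fixed.
4. Divide the corrected knockout median by the corrected parental median for each independent experiment.

Report that ratio, with its uncertainty, as relative surface abundance. To learn why it fell, measure total receptor next, which helps separate a smaller overall supply from a change in distribution.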